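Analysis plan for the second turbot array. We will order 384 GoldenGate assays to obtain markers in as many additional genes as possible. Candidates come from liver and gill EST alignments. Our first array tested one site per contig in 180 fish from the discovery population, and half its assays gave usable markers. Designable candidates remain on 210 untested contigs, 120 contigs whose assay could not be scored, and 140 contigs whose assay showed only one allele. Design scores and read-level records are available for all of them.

The usual approach would take the untested contigs and then fill up with the best-scoring retries, which wrongly treats all earlier disappointments as equivalent. An unscorable assay probably met an intron or a variant under an oligo, and another site can escape that. A monomorphic assay suggests erroneous reads or a rare haplotype, which may also account for the contig's other predictions.

1. We will confirm each tested contig's classification as failed, monomorphic, polymorphic or probably paralogous. Observed heterozygosity above about 0.9 will place it in the last class and exclude it.
2. We will assign 330 slots to the 210 untested and 120 failed contigs, with equal priority. New oligos will avoid the binding sites of failed ones.
3. Only the remaining 54 slots will go to monomorphic contigs. No design score will move one ahead of the first 330, because this ordering is our main means of raising yield.
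4. Wherever there is a choice, we will prefer sites with three or more minor-allele reads, ideally from separate fish. This cutoff is unvalidated and will shift the panel towards common alleles. Hand-picked genes will face the same standard, particularly if their reads come from one family.
5. We will forecast a yield of one half for the first 330 slots and two-thirds of that for the other 54. This gives 165 + 18, or roughly 180 markers.
6. After the run, we will calculate assay success and the polymorphic fraction of successful assays for each category, both with binomial confidence intervals. Their product is the usable yield, which will set priorities for later orders.

The evidence behind these expectations is thin, and the mechanism is inferred. If failed contigs fail again unusually often, we will examine exon length and polymorphism density and lower their priority.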